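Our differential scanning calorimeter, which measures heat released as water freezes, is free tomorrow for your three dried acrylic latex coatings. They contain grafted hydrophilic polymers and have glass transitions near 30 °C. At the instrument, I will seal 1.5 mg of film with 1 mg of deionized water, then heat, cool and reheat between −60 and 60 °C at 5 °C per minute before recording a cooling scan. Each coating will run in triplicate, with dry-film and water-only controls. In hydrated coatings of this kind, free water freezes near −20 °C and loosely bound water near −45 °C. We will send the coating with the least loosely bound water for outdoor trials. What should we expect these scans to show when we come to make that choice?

One milligram of water releases about 300 millijoules on freezing, so the free-water peak will be obvious. Even ten micrograms of loosely bound water would give about two millijoules, which should be detectable. The two freezing temperatures are five minutes apart at your scan rate, so overlap is unlikely. Evaporation is also minor, since a few tens of microliters of sealed headspace hold only about five micrograms of vapor at 60 °C.

The harder question is how much water gets into the film. Your samples start dry and first meet water at the instrument. They are glassy below about 30 °C, and each excursion to 60 °C and back gives only twelve minutes above that, or roughly 25 minutes altogether. For much of the remaining time, the water is ice. Assuming a film 100 to 200 micrometers thick and a diffusion coefficient near one square micrometer per second, penetration takes roughly three to eleven hours. Warmth speeds that up, but swelling the hydrophilic domains also requires the surrounding polymer to relax, which can take days.

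Partial uptake would hurt disproportionately, because the first water absorbed binds tightly and does not freeze at all. If the film gains two percent of its weight, that is thirty micrograms, and little of it may be loosely bound. About 97 percent of your water would remain outside. Triplicates could agree closely while all being underhydrated, and neither control would reveal that.

I think you will most likely see a large peak near −20 °C and little or nothing near −45 °C for all three coatings, so choosing the lowest risks rewarding whichever wets most slowly. Seal the films with water ahead of time and let them hydrate for several days, even if that means giving up tomorrow's slot. Then rescan after further soaking, and pick the outdoor candidate only once the loosely bound water per milligram of dry film has stopped changing.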